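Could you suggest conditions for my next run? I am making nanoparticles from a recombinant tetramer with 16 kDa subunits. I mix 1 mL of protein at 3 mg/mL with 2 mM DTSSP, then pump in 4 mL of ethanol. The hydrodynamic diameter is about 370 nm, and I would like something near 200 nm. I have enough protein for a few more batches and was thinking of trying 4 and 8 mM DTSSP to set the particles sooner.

Raising that dose could make them bigger. While ethanol crowds the protein, DTSSP probably ties together clusters that would otherwise separate.

Run the same ethanol addition with no crosslinker. Collect the particles at 15,000 × g for 15 minutes and sonicate them into 1 mL of amine-free buffer. Only then add DTSSP to 5 mM. Stir for an hour at 4 °C, quench for 15 minutes with 30 mM Tris, pH 7.4, and wash.

This behavior may vary between proteins, so size your current recipe alongside and check that the unfixed cores survive redispersal.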